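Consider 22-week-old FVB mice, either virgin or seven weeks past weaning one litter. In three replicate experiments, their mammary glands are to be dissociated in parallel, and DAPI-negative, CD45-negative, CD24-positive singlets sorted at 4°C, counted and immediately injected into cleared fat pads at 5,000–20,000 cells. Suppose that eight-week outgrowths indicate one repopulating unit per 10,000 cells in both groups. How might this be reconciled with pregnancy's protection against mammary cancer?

An outgrowth records that at least one injected cell survived, engrafted and built a ductal tree. It measures regenerative ability in a new host, with no test of susceptibility to transformation. At one unit per 10,000 cells, the chosen doses should give about 39–86% takes. If pregnancy halved the frequency, takes would fall to about 22–63%, so saturation would not conceal a substantial depletion.

Unequal survival could also affect the signal, since parous cells might pass the DAPI gate and then die more readily. However, that would lower their apparent frequency, creating or exaggerating a depletion. To produce equality, parous glands would need an excess of repopulating cells that happened to cancel the loss. Hiding a true halving would instead require parous repopulating cells to survive about twice as well as virgin ones. Parallel preparation, cold sorting and immediate injection give little reason to expect either.

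The denominator matters too. Equal frequencies among CD24-positive cells imply equal numbers per gland only if epithelial content is similar. Seven weeks after weaning, involution is essentially complete and a large epithelial deficit relative to virgins is unlikely, although the sort yields would help to check this. If pregnancy depleted no repopulating cells at all, the expected result would be the one described.

The likeliest reading is therefore that one pregnancy left repopulating frequency broadly unchanged, within the assay's confidence limits. This is compatible with protection, because cancer risk also depends on hormone responsiveness, proliferation, p53-mediated damage responses, and the stromal and endocrine environment that transplantation leaves behind. Tumours can also arise from luminal progenitors that score poorly in this assay. Protection was not itself measured in these mice, but any that they have is unlikely to depend on a large fall in the proportion of transplantable stem cells.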